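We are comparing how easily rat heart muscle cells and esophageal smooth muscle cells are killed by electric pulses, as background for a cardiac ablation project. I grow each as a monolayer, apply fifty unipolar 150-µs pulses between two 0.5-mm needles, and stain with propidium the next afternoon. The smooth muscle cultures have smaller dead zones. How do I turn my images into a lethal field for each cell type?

Ordinarily you would read a simulated field at each lesion edge, but next-day edges can reflect regrowth as well as killing. Dead cells lift off and survivors move in, so your smooth muscle could look resistant simply by refilling the gap faster. Losing a fifth of the radius adds about a quarter to the threshold. Your long pulses may also cover the cathode with bubbles, shifting the field at both needles by an unknown amount.

Run fresh cultures in well-buffered medium. Keep the 0.5-mm anode, and place a 1.2-mm cathode 2.2 mm away, center to center. Stain after 2–4 hours. Measure r from the anode's center to the edge, perpendicular to the electrode pair. Calculate V × e(r), where V is your voltage and e(r) is the field per volt, simulated for the new geometry at 5 µm height.

Findings differ between laboratories, so confirm that gas is absent and that another voltage reproduces each threshold. For each cell type, stain separate wells through 24 hours and adopt the time with the largest lesion after resealing.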